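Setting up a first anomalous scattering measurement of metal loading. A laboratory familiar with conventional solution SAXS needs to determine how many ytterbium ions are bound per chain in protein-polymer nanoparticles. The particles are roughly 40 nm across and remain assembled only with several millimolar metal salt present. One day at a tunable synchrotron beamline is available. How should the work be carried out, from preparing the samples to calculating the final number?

Measure the particles and their equilibrium dialysate at a series of energies below the Yb L3 edge (8944 eV), obtain the total loading from the change in forward scattering, and then check how much is bound.

1. Estimate the signal first. One Yb per 20 kDa of protein changes the intensity by only about 0.5%, and you want several percent.
2. Prepare about 1 mL each at roughly 2, 5 and 10 mg/mL. Dialyze against MES at pH 6 with the required YbCl3, avoiding phosphate and chelators. Keep the dialysate as the blank, since it matches the free metal outside the particles.
3. Check size by light scattering, and measure chain concentration and partial specific volume.
4. Spend the first two hours calibrating and scanning the edge in transmission. Derive f′ by a Kramers-Kronig transform, and cover q from about 0.003 to 0.3 Å⁻¹.
5. Collect at 300, 150, 70, 35, 20 and 10 eV below the measured edge, filling in to about 20 energies to allow the fit in step 8. Alternate blank and sample in one flow cell, recording transmission and glassy carbon at every energy. Repeat the first energy to detect damage or drift.
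6. Subtract the blank and any flat fluorescence background, then extrapolate to I(0), checking for concentration dependence.
7. Plot √I(0) against f′, which should be linear because f″ contributes little. Call the slope divided by the intercept R. The total number of ions per chain is Rb/(1 − Rz), where z is the excess electron count per Yb, roughly 70. Here b is the electron count of one metal-free chain, including its share of polymer, minus that of the displaced solvent. Propagate the uncertainty in specific volume, which strongly affects b.
8. Compare this total with the chain's binding sites and spare carboxylates. If it is implausibly high, the particles may hold accumulated salt, which the blank cannot remove. Separate the nonresonant, cross and resonant terms and fit them together as spheres of intermixed chain·Ybₓ, YbCl3 and water, giving each solute its own plausible density and volume fraction. Report x as bound. Scattering alone cannot uniquely divide the metal, so map chi-squared against x while refitting the rest.

Bring metal-free silica particles as a control, because their apparent energy dependence sets your error floor.

Cross-check by ICP-OES, subtracting dialysate Yb from total Yb and dividing by chain concentration. This is also the better method if the anomalous signal is too weak. Both this and step 7 include loosely associated ions and accumulated salt, so agreement does not prove binding. To check x, measure Yb and chains in briefly washed pellets, provided the particles survive washing. Report the free Yb concentration alongside your results.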